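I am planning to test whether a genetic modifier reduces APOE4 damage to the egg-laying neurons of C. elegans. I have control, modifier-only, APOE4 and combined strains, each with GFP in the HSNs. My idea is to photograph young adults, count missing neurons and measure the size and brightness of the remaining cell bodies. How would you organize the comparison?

A quick tally could call dim neurons dead and damaged ones healthy. APOE4 dims the reporter, and a modifier can alter somas without increasing bagging, as ptl-1 deletion does. Meanwhile, a continuous axon can follow an abnormal route that tracks dysfunction.

Sterilize all groups with FUdR from mid-to-late L4, because internal larvae may distort neurons. Image 80–100 animals per genotype on adult day 3, concentrating on the axon between soma and vulval muscles. Normally it runs directly ventrally, or anteriorly and then ventrally. Mark extra right-angle turns, atypical 45° stretches and anterior hooks as abnormal. Divide abnormal by scored axons and compare genotypes by chi-squared test.

Keep a separate, blinded count of blebbing, beading and missing processes or cells, which can be informative but appear inconsistently. Verify missing somas by differential interference contrast.

Support for path scoring comes from one laboratory, so check that each readout ranks genotypes like bagging in unsterilized siblings. Finally, image L4 and day 1 animals to establish whether the bends accumulate after development.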